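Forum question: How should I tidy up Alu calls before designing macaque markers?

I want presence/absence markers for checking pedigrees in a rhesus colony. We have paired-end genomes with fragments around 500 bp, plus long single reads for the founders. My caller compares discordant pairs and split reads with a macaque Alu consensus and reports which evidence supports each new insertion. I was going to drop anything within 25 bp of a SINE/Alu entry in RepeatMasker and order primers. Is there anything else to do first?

Best answer: Yes, replace that filter. Your 25 bp allows for breakpoint uncertainty, but normal pairs reaching into an existing Alu can mimic an insertion hundreds of bases off when their fragments are unusually long or short.

For calls resting on pairs alone, extend each annotated Alu by a full fragment length both ways. Measure that from your alignments, taking a high percentile to be cautious, and demand two supporting fragments per flank. Spare calls backed by your long, uniquely anchored split reads. Fragment length doesn't affect them, and so broad a mask would cost you many good markers. Short split reads earn that exemption only after PCR checks beside Alus, and may still need a narrow mask.

Next, pull out the entries named 7SLRNA and discard anything within 200 bp, whatever supports it. 7SL is Alu's ancestor and still resembles it, but RepeatMasker files it under srpRNA. Leave unrelated repeats alone.

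These distances are starting guesses, especially in macaques. For each evidence type, graph call density by distance from Alu and 7SL, widen until the pileup vanishes, and track how many known markers you lose. Then PCR a random sample of each type.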